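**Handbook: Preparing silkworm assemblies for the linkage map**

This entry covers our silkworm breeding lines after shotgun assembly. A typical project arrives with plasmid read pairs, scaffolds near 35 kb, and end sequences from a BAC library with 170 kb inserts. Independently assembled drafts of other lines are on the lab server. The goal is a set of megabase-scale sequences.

1. Finish plasmid linking, but hold back the BACs. At any density, they would leap over adjacent scaffolds and produce overlapping, gap-swollen chains.
2. Align a close, collinear line's draft. Fragmented ones work because independent assemblies usually break in different places.
3. Connect scaffolds that anchor uniquely and consecutively on one of its scaffolds, with two supports per connection. This supplies the essential middle range.
4. Transfer only order, orientation and rough gaps, so that our bases remain our own.
5. Now apply the BACs, which can link true neighbors, and then the map.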